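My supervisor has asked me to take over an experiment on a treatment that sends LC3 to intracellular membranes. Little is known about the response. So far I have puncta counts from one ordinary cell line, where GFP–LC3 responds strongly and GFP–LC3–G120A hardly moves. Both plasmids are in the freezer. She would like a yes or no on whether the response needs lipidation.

My first impulse is to say yes. But the mutation only disables the tagged copy. These cells go on lipidating their own LC3, which I can't see and which the membranes might favor. G120A could be quite capable of binding and still look diffuse. Extra replicates would carry the same ambiguity, as would better expression matching. Above all, I need cells that cannot lipidate any LC3.

I'll get an ATG5 knockout with its parental line and blot for LC3-II after chloroquine. The knockout must have none. Each plasmid then goes separately into each line, and I'll split those four combinations among vehicle, treatment and a two-hour starvation. That makes twelve groups. Starvation ought to work only for normal GFP–LC3 in the parent.

For each combination, I'll take treated puncta per cell minus vehicle puncta per cell. I mustn't borrow the parental baseline, because p62 builds up in knockouts and can trap unlipidated LC3 in clumps.

If both reporters respond in the knockout, my answer is no, although lipidated LC3 may still be preferred when present. If the only responder is the normal reporter in the parent, I can support a yes, once I've seen that knockouts still make the target membranes. If the normal reporter alone responds in the knockout, I have leftover or ATG5-independent lipidation to look into.

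Next I'll costain to make sure the dots sit on the membranes. I'll also wash out soluble protein with saponin and blot what stays for endogenous LC3, using a membrane protein to check loading. More retained LC3-I after treatment, with no LC3-II in knockouts, would back binding without lipidation. Seeing that retention in the parent would make a knockout quirk less likely.

The evidence for this masking is slim, and competition is only a proposed cause, so my first impulse may hold. For today, I'll tell her it is unresolved.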